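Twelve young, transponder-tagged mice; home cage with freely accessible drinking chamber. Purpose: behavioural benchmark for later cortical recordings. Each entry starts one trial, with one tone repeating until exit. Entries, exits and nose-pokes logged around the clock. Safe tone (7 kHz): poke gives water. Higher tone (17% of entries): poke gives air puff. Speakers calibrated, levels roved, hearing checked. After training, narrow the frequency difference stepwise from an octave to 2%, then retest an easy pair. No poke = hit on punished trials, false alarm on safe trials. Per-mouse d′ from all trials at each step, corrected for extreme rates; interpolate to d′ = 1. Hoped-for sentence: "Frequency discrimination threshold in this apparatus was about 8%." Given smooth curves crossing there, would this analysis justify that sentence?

Calibration and level roving deal with loudness cues, hearing has been checked, and the final easy pair tests whether performance has deteriorated over time. Having only 17% punished trials will influence the animals' willingness to poke, but d′ is designed to accommodate a simple shift in criterion.

That assumes, though, that each trial is a decision about the tone. Here a trial is any entry into part of the home environment, at any hour, and a mouse may enter to explore or shelter with no intention of drinking. Such a visit counts as a hit if the tone is high and a false alarm if it is safe, whatever the mouse heard.

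These visits should occur equally with both tones, but they do not cancel. Suppose a mouse seeking water has 84% hits and 16% false alarms, giving d′ of about 2. If half its entries are visits on which it would never poke, the pooled rates become 92% and 58%, and d′ is about 1.2. A true d′ of 1 likewise falls to about 0.6. The curve can remain perfectly smooth while its crossing moves to a larger frequency difference. Correcting extreme rates does not repair this, and the easy retest can match earlier performance with the same dilution in both.

I don't know how common these visits are in your mice, but your logs can put a bound on them. If mice poke on nearly every safe entry with the easy pairs, the effect is small. If they often leave without poking, it could be substantial. Discarding short or pokeless visits would create a new bias, since leaving promptly is also how a mouse responds to the punished tone. Any selection must use information from before the tone began, such as time of day and time since the last drink.

So the all-trials analysis alone would support "d′ across all chamber entries reached 1 at about 8%", but may understate the acuity you want to compare with cortex. Before calling it a discrimination threshold, use the easy-pair data to define pre-entry conditions under which safe-tone poking is nearly certain, apply that fixed rule at every step, and report the resulting crossing alongside the all-trials figure.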